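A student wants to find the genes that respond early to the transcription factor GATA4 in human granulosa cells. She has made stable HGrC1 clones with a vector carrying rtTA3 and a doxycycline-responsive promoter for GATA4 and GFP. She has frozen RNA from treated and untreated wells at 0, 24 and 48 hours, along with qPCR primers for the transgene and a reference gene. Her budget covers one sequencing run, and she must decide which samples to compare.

**1. What produces the transgene RNA in these wells?**

It is made whenever an activator occupies the vector's Tet operators, and these cells have two activators. HGrC1 was immortalized with a Tet-Off system and still expresses tTA, which binds without doxycycline. Adding the drug releases tTA and lets rtTA3 bind. GATA4 has therefore probably been high since the clones were made, and sequencing treated against untreated wells could miss most of its targets. Continuous expression from such vectors has been reported in HGrC1, but the weak drug response is inferred and needs measuring.

**2. What should she check before paying for sequencing?**

She should first list every regulator introduced into the line and the promoters on its immortalizing genes. Next, she should give parental cells a Tet-responsive reporter without rtTA. Strong signal that doxycycline suppresses indicates active tTA. Any PCR for tTA also belongs on parental cells, because rtTA3 is closely related.

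For her frozen samples, she should calculate ΔCt = transgene Ct − reference Ct, then fold induction = 2^(untreated ΔCt − treated ΔCt) at each time. She must inspect baseline ΔCt and GFP as well, since scaling time zero to one conceals existing expression. A ratio near one suggests an already active promoter if transcript is plentiful, and failed delivery or activation if it is scarce.

Finally, she should measure parental growth with and without the drug, which may silence any immortalizing genes that depend on tTA.

**3. Which comparison will reveal early targets?**

If tTA is active, her present samples probably cannot. She needs a real onset, from a cumate switch, transient transfection or a tTA-free host. Tetracycline-free serum cannot supply one, because it leaves tTA working. Comparing several GATA4 clones with identically selected GFP-only clones is valid, but reveals the effects of sustained expression. A sample counts as uninduced only if its expression is a small fraction of the induced level.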